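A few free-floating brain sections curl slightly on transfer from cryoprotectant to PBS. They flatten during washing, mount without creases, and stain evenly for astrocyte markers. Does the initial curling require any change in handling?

No change is needed. Slight curling is common as sections adjust from cryoprotectant to PBS, and since yours flatten, mount smoothly and stain evenly, it is doing no harm. Carry on with your usual washes and let them relax on their own, as brushing them open can tear them.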